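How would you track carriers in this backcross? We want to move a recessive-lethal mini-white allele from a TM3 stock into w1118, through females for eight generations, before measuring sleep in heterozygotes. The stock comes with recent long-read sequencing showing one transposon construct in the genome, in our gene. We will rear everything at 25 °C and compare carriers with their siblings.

Lethality might seem an obstacle, but crossing to w1118 every time never produces homozygotes. The real question is whether a visible tag can substitute for a genotype during recombination. It fails when the tag has two sources that drift apart, letting you follow the unintended one. With jeb[k05644], for example, a red second insertion hides the orange true allele, and since both are homozygous lethal, every shade must be separated and genotyped.

Your sequencing removes the essential ingredient, which is a second copy. Your only mini-white sits within the insertion you want, so a pigmented fly is a carrier.

Just track eye colour. Select against TM3 in the first generation, collect ten or so pigmented virgins each round, and cross them together to w1118 males. You need neither separate shade lines nor founder PCR.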